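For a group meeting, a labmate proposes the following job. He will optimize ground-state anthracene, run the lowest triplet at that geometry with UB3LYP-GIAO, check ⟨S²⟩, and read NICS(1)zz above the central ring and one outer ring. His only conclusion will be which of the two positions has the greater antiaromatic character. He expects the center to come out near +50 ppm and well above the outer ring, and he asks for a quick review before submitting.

Run the UB3LYP job as written and rank the rings by their NICS(1)zz values, taking the more positive as the more antiaromatic. That is enough for your question.

The choice of method becomes a problem when someone wants a label for a borderline ring. In the vertical triplets of naphthalene and anthracene, UB3LYP comes out about 10–30 ppm more positive than full π-space CASSCF. Anthracene's outer rings can then be called weakly antiaromatic, nonaromatic or weakly aromatic, depending on whether UB3LYP, CASSCF or UHF is used.

Your conclusion, however, is only the order of the two positions. All three methods place the central ring above the outer rings, and all three call the central ring antiaromatic. Whether UB3LYP runs too high or CASSCF too low, your answer is the same, and extra calculations would leave it unchanged.

Put the probes 1 Å above the ring centers, take the negative of the shielding component perpendicular to the plane, and state the functional and basis beside the numbers. Then report that the central ring has the greater antiaromatic character.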